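A uniform test does not cancel what organisms experienced on the way to it.

Breeders rank winter wheat by freezing leaves and measuring their fluorescence. Leaves picked in late winter predict plant survival better than freshly hardened ones, although the laboratory freeze is identical. Possibly the photosynthetic membranes must first experience natural frosts.

Similarly, C57BL/6J mice that watch others receive a tone and a shock learn that fear more readily themselves. Housing the observers alone from the day before weakens their later learning, for reasons unknown.

No common mechanism is implied, but in both cases the preparation helps to decide the result.

Exercise.

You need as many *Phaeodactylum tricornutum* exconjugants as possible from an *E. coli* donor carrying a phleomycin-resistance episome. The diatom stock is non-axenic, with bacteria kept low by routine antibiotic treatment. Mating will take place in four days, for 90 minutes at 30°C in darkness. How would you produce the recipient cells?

Solution. The mating is specified closely while the days before it are left open, and a state acquired then can persist into the test. Those days are to the diatoms what winter is to the leaves, or the home cage to the mice.

Plain mineral agar seems natural for an alga, but would forfeit both cells and colonies. The analogies cannot supply that fact, which comes from limited work on this species. Growth with 5% LB roughly doubles the harvest and also doubles the exconjugants from equal cell numbers, perhaps by altering physiology. A small resident bacterial population does not prevent the gain.

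Autoclave 10 g agar in 450 mL water, and at 50°C add 500 mL sterile L1 and 50 mL LB. Grow the diatoms on this for four days at 18°C under lights. Check microscopically for overgrowth, resuspend at 5 × 10⁸ cells/mL, and mate on the same medium.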